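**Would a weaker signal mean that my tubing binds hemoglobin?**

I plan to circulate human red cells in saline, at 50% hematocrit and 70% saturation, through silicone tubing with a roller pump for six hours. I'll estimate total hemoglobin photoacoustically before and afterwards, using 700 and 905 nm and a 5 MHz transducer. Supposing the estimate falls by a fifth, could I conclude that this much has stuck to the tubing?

**Best answer**

You are using a signal to count a substance while doing something that can change how it is packaged. In a cloudy sample, the particles holding an absorber also redirect the light. Breaking them may therefore change the reading even though nothing leaves. Shorter light paths, from reduced scattering, are a possible explanation, but that is unsettled.

Your particles are red cells, and roller pumps can rupture them. In suspensions like yours, the resulting error is known to be downward, so you could blame the tubing for hemoglobin that is still circulating.

Conserving hemoglobin does not conserve near-infrared photoacoustic amplitude. Apparent total hemoglobin drops about 1% for each percent of cells lysed, following intact-cell hematocrit. Lysing roughly a fifth of the cells could explain your whole result.

Keep an unpumped reference from each donor and measure its spun hematocrit. Mix portions with fully lysed, clarified blood from that donor to make standards spanning 0–30% lysis. With geometry fixed and amplitudes normalized for fluence and gain, calculate 1 − T/T0, where T and T0 are apparent hemoglobin in sample and reference, and correct it against the standards. Then assay total hemoglobin independently in the pumped suspension. If that is unchanged while spun hematocrit has fallen, report lysis.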